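Things lumped together get counted once.

Neuroscientists group similar neural responses to estimate how many variables a brain area encodes. The best-scoring grouping tends to give too few, probably in part because related variables produce overlapping groups that pass for one.

Fish spotters may log distant schools as one patch while recording nearby ones separately. Sightings become fewer and larger with distance, even when no fish are missed. Total biomass reveals what the tally conceals.

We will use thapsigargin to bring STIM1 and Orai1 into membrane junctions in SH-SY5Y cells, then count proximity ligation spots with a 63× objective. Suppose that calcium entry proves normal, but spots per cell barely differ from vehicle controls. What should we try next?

Here too, neighbours may lose their separate identities, leaving number a poor guide to amount.

- The units are variables, schools or protein pairs.
- The tallied objects are groups, sightings or spots.
- The lumping comes from statistics, observers or possibly overlapping amplification products.

The last is untested, but would make real recruitment look like failure.

Try measuring the spots. They can grow without becoming more numerous, so level counts need not mean level association. Labs disagree on whether counts rise, so check your cells. Apply one threshold, chosen from single-antibody controls, without splitting or excluding large spots. Compare count, area and intensity between stimulated and vehicle controls, then commit to the most reproducible discriminator before running fresh experiments.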